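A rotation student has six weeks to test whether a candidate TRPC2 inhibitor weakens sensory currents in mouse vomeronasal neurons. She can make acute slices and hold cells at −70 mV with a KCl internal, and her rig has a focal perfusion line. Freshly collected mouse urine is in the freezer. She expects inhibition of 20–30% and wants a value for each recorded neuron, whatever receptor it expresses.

**1. Most people would first try 1:100 urine. Why does it fall short?**

Urine activates many neurons, but evokes only a few picoamperes at this potential. A 20% reduction is less than 1 pA, which is comparable to recording noise.

**2. What should she apply instead, and at what cost?**

She should give 5 s pulses of 10 nM 17β-estradiol 3,17-disulfate (E1050) to apical neurons. Responders can give around 500 pA, so the same inhibition removes about 100 pA. The cost is screening, because perhaps one cell in ten responds, and possibly fewer than one in a hundred. The expected amplitude rests on a few cells from genetically altered mice, so she should first confirm it in her own slices.

**3. How does she obtain and interpret each value?**

She repeats pulses in vehicle to establish the recovery interval and rundown, adds the inhibitor, and calculates 1 − I(drug)/I(control) within that cell. Washout should restore the response. Inhibition alone does not prove TRPC2 block, since the compound could act at the receptor or on downstream channels.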